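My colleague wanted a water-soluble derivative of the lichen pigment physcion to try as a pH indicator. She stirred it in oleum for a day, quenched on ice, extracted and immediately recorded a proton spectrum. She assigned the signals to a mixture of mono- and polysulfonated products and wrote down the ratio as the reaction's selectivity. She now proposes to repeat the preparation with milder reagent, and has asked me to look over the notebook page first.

Her assignments may be sound, but the ratio describes only the moment of measurement. Physcion is a close relative of emodin, whose sulfonation partly undoes itself after workup. Given about three hours in acetonitrile/hexane at room temperature, tri- and disulfonated emodin both end up as the same monosulfonic acid. No disulfonated isomer persists, however secure one might look on paper. Her mixture could likewise simplify without any change of reagent.

That behavior is known only for emodin, and physcion has a methoxy group in place of one hydroxyl. She should test it as follows before screening conditions.

First, she should prepare fresh crude using roughly 8 mL of oleum per mmol for 24 hours at room temperature, followed by ice, ethyl acetate extraction, ordinary drying and evaporation. Neutralization or prolonged drying could remove the acid and moisture thought to promote the reversal. She should add an internal standard and take a baseline spectrum straight away, noting how long ago she quenched.

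Next comes the essential addition, which is to stir everything in acetonitrile/hexane at room temperature before attempting any separation. Spectra at one and three hours should cover the upper layer, the lower layer and anything undissolved, so that precipitation or partitioning cannot pass for conversion. Each component's share is (I/n)/Σ(I/n), with I a clean integral and n the protons behind it.

If the monosulfonic acid is gaining against the standard, she should continue until the polysulfonated peaks disappear, stopping sooner if physcion begins to return. She can then purify on silica, starting from the 10:1 ethyl acetate/ethanol that suits the emodin product. Mass spectrometry and a count of three aromatic protons will confirm single substitution, and two-dimensional NMR should settle its position.

Only if the composition levels off as a mixture is her milder reagent the next experiment to try.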